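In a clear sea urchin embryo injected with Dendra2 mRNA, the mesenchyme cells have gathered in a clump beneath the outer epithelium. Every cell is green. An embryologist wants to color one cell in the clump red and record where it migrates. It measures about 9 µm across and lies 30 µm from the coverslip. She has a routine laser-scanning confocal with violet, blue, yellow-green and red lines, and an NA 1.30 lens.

Illuminate through the NA 1.30 lens with 473 and 635 nm light at the same time, using 2–4 µW and 1–2 mW at the sample, respectively. This drives primed conversion and requires no special optics.

To see why, suppose the beam outside the focus covers ten times the area. Each molecule there receives a tenth of the intensity, but ten times as many are lit. With 405 nm light these factors cancel, so the epithelium and other mesenchyme cells accumulate red protein too. If blue must create a fleeting intermediate for red to convert, each molecule's rate falls a hundredfold, and the plane's total falls tenfold. This idealized argument probably accounts for the confinement, roughly 4–8 µm axially at depths up to 50 µm.

Scan a 4–5 µm circle within the cell at about 2 µs per pixel for several seconds to a minute. If necessary, extend the time, since stronger blue light bleaches. The widths rest on gels, so check side views for a single red cell and watch that it migrates normally.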